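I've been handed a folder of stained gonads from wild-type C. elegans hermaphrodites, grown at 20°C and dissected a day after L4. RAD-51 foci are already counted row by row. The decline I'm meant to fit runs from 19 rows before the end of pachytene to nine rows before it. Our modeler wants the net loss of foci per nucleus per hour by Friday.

I need a time axis first. Calling ten rows ten hours would inflate the loss rate by about 40 percent, because nuclei decelerate along the gonad. Their early pace of 1.2 rows per hour drops to about 0.79 with 20 rows left and 0.57 with 12 left. My interval therefore lasts 7 ÷ 0.79 + 3 ÷ 0.57, roughly 14 hours. I'll convert each row that way before fitting. Those speeds have thin support, so ideally I'll photoconvert a narrow histone-Dendra2 band in each region and divide its displacement by elapsed time.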